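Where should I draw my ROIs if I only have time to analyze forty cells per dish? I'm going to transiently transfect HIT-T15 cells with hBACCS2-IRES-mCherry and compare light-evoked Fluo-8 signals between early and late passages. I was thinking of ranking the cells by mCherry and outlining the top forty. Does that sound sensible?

Each Fluo-8 rise comes from the actuator opening the cell's own Orai channels, and in strongly expressing HIT-T15 cells usable Orai is limiting. Responses get smaller as mCherry gets brighter, so your ranking would select weaker responders at both passages.

Switch to hBACCS2-IRES-ORAI1-IRES-mCherry, which supplies the matching human channel from the same transcript. Many cells then respond across the expression range. Use measured ΔF/F to choose one expression window for both passages, and draw your forty cells at random from that window, nonresponders included.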